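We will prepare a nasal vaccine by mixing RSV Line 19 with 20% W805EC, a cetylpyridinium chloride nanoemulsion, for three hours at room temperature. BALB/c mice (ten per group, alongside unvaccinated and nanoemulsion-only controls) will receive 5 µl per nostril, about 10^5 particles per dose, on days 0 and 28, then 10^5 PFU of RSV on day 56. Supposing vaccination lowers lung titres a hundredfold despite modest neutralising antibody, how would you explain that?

Let's begin with what reaches the nose. The nanoemulsion disrupts the viral envelope but leaves the viral proteins available as antigen, and it promotes their uptake by epithelium and dendritic cells. We therefore have surface and internal antigens delivered with a mucosal adjuvant.

Could surviving virus be doing the immunising? We would need enough to establish a priming infection in mice, which are only semi-permissive for RSV. We start with only about 10^5 particles per dose, so even a thousandfold inactivation would leave at most about a hundred infectious ones. RSV is a fragile enveloped virus, and three hours in concentrated cationic surfactant emulsion should do considerably better than that. Live infection is therefore an unlikely explanation. Culturing the preparation, with the surfactant diluted below its toxic level, would document inactivation.

Could we just be seeing innate stimulation? That would have to persist for four weeks after the boost and still account for two logs of protection. It should have largely faded, and our nanoemulsion-only group measures it directly.

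Now we can ask what the neutralisation assay misses. Assuming we run it on serum, it tells us little about secretory IgA in the airway, or about antibodies that work through complement and Fc receptors. It also misses CD4 and CD8 memory T cells, which can curtail replication within the few days before lung titres peak. Even modest neutralising activity can contribute alongside these.

So, provided the nanoemulsion-only mice resemble the unvaccinated ones, we would explain the hundredfold fall as RSV-specific immunity from an inactivated, adjuvanted vaccine, most likely through mucosal antibody and T cells acting together. The titres alone cannot divide the credit. We would measure RSV-specific IgA in airway washes and lung T-cell responses, then use T-cell depletion before challenge and serum transfer to see which components matter.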